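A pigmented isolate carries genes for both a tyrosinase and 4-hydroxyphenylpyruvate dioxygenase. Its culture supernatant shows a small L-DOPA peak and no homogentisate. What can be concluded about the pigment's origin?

The origin remains unresolved. DOPA melanin, pyomelanin and a mixture are all still possible, since the genes show only capacity and the supernatant shows only what has not been consumed.

A small L-DOPA peak suggests tyrosine hydroxylation, provided it matches a standard and is absent from uninoculated medium, but unpigmented cultures can contain it too, so it does not show that pigment comes that way. Missing homogentisate is weak evidence because it oxidises and polymerises readily, so it may be almost gone while a culture is still darkening. Many unpigmented organisms also carry the dioxygenase for ordinary tyrosine breakdown.

The quickest discriminating test is to grow the isolate with 0.1 to 1 mM kojic acid to inhibit tyrosinase, 10 to 100 µM nitisinone or sulcotrione to inhibit the dioxygenase, both, and neither. Compare pigment at 400 nm relative to biomass. Selective loss with normal growth implicates that route, while a greater loss with both suggests a mixture. No effect may simply mean poor uptake. Sample at the first visible browning too, acidifying immediately to preserve both precursors. The homogentisate peak's timing may differ between organisms, so bracket that point at intervals of 12 hours or less.

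For firmer evidence, delete and complement each gene. If the isolate is not tractable, oxidise purified pigment with alkaline peroxide and look for the eumelanin markers PTCA and PDCA, which would establish a DOPA-derived component without excluding pyomelanin.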